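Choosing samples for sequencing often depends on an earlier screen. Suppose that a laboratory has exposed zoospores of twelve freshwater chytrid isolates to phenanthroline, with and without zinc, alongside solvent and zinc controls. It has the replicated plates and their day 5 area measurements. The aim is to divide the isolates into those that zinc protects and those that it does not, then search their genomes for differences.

The customary approach sorts isolates by growth at the end of exposure, but this confuses arrest with death. An isolate that zinc keeps alive without growth is labeled unprotected, and every genomic comparison inherits the error.

Assign the groups only after a recovery period. Following day 5 imaging, give all wells fresh medium free of chelator and added metal, making sure that spores are retained. Repeat the imaging about four days later, allowing extra time for slow isolates, and confirm sporangial development. For each isolate and date, estimate the area fraction with both compounds minus that in identically handled chelator-only wells. Use a beta mixed model that accounts for wells and harvests, with correction for multiple testing.

An early advantage marks supported growth, while an exclusively late one marks preserved recovery. Before labeling an isolate unprotected, retest with more chelator if both treatments regrew equally, or less if neither did. Little is known about how widespread delayed protection is, so check every isolate. Keep the genomic search broad, because rescue alone does not implicate zinc enzymes.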